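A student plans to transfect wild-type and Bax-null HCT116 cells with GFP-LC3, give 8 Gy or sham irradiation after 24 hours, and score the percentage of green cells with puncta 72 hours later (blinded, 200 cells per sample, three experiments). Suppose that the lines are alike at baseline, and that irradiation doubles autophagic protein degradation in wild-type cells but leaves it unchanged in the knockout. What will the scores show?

GFP-LC3 is spread diffusely through a cell until it is lipidated and attached to forming autophagosomes, which appear as bright dots. When an autophagosome fuses with a lysosome, the GFP inside is quenched by acid and the LC3 on the outside is recycled. The number of dots at any moment therefore depends on how quickly autophagosomes form and how long each lasts. A cell is scored as positive when its dots exceed a preset threshold.

This raises the question of whether extra puncta could reflect a jam at the lysosome. For that to explain a rise in wild-type cells, autophagic degradation would have to be stalled or falling. Here it doubles, so more material is travelling through the whole pathway. Unless each autophagosome is also cleared about twice as fast, more will be visible at once. In the knockout, a block would tend to reduce degradation, yet degradation is unchanged. Puncta could still accumulate if slower clearance were offset by a larger pool of autophagosomes, but nothing given points to that. A lysosomal block therefore does not alter the prediction.

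The two sham groups should show similar, fairly low percentages of green cells with puncta, reflecting basal autophagy and some background from transfection. Irradiated wild-type cells should show a clear increase, while irradiated Bax-null cells should stay close to their sham value. Because only green cells are counted, modest differences in transfection efficiency between the lines will have little effect.

The wild-type score need not exactly double, since the fraction of cells crossing a threshold is not proportional to the degradation rate. The expected pattern is a radiation-induced rise in puncta-positive cells in the wild type and little or none in the knockout, correctly reflecting a Bax-dependent increase in autophagy.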